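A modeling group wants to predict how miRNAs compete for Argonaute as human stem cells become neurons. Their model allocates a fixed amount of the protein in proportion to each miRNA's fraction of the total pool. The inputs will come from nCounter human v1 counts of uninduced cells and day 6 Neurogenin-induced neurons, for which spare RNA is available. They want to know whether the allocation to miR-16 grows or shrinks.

The prediction depends on the denominator, so start with how that total is formed.

For a working probe, the count is approximately C = kN, where N is the amount of miRNA and k is a shared response factor. Dividing by summed counts cancels k, but gives the right fraction only if all abundant species register. If a species with share f is missed, every remaining share is multiplied by 1/(1 − f). Missing three quarters of the pool would inflate miR-16 fourfold, enough to turn a real decline into an apparent rise.

The v1 assay can miss miR-124, which may make up most of the miRNA in induced neurons. Rescaling cannot recover it, and validating large counts will never find it.

A second measurement supplies the missing term. With doubling in each PCR cycle, starting amount is proportional to 2^(−Cq). For an anchor miRNA measured well on both platforms, N(target)/N(anchor) is therefore about 2^(Cq of anchor − Cq of target). Multiplying by the anchor's count gives:

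Estimated target counts = anchor counts × 2^(Cq of anchor − Cq of target).

1. List the miRNAs expected in both states, and look for them in the probe list and unfiltered counts.
2. On the spare RNA, run qRT-PCR for miR-124, other expected absentees, at least two anchors such as miR-302a and miR-96, and checks such as miR-9 and miR-103.
3. Normalize counts to the positive controls. Confirm that detected fold changes agree with ΔΔCq, using 5S rRNA as the reference.
4. For each missed target, apply the formula per sample and per anchor, using anchors well above background, and average the estimates.
5. Replace the failed readings, label them as qPCR-derived, and recompute every fraction before running the model.

Report whether the miR-16 prediction holds with each anchor alone. The derivation assumes similar reverse-transcription efficiencies and representative anchor probes, so precise inputs need synthetic RNA standards. Evidence for the v1 gap is limited, and known positive RNA on the panel can test it. If miR-124 proves scarce or properly counted, keep its original reading.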